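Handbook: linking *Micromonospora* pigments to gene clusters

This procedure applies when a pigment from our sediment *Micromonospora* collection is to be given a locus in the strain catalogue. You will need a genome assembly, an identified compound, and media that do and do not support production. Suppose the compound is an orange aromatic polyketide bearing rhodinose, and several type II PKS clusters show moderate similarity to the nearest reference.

1. Retain every moderate match. In *Streptomyces*, the producer can rank lower on each core gene while only a competitor has a related compound's cluster among its top hits. That knowledge comes from another genus, so treat it here as a precaution.
2. Try a whole-genome tblastn search with characterized rhodinose enzymes, since the sugar offers a clue independent of core scores.
3. Look around the best hits for a ketosynthase, chain length factor and acyl carrier protein. A cluster with these and the sugar genes could make the entire pigment, which is your starting hypothesis.
4. Compare ketosynthase transcripts in matched pigmented and unpigmented cultures. Findings vary from lab to lab, so you need to see which follows production in your isolate.
5. Where genetics is feasible, inactivate that ketosynthase and complement it under producing conditions, to test whether the pigment depends on it.

Is this sure to work? No. Following the sugar is only worth a try, as its predictive value is unestablished. Expression identifies a likely source, while loss and restoration of pigment is evidence you can rely on. Enter the candidate with both gene sets as provisional and schedule its test first.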